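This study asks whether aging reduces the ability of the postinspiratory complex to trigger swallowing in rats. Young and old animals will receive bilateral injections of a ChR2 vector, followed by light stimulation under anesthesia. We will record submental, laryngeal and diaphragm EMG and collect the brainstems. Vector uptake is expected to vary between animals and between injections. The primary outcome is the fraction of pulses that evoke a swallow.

Counting every response on both airway muscle channels as a swallow could overstate swallowing in poorly transduced rats. Sparse, asymmetric expression may recruit both muscle groups in the wrong order. If uptake differs with age, this error could distort the age comparison. We will therefore proceed as follows.

1. Water-evoked swallows will define each rat's normal timing. Failure to swallow water will prompt a check of anesthesia.
2. Each rat will receive 25 pulses at each of five durations from 40 to 200 ms, distributed across the respiratory cycle. Ages will be compared within phase, since swallows are expected mostly in inspiration and early postinspiration.
3. Lag will be the time of the laryngeal peak minus that of the submental peak. We will record whether activity persists beyond short pulses and regress burst duration on pulse duration by rat and pattern.
4. Trials will enter four classes. Swallows will require positive lag, persistence and a slope near zero. **Atypical mixed responses will require clear bursts on both channels, negative lag, confinement to the pulse and a positive slope.** Predominantly laryngeal activity that tracks the pulse will be laryngeal activation, and silent trials will be no response. Ambiguous trials will be flagged.
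5. The timing rules must recognize water swallows. Matching size will not be required, because light-evoked swallows may be shorter and weaker.
6. An observer blind to the recordings will count transduced neurons on each side. We will relate response class to total count and asymmetry without setting a cutoff.
7. Only swallows will enter the numerator of the primary outcome. Rats with atypical responses will be reported separately within each age group.

The reversed pattern has only slight support, from anesthetized mice, and low counts have not been separated from imbalance as its cause. If it appears, we will compare unilateral and bilateral illumination in well-transduced rats.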